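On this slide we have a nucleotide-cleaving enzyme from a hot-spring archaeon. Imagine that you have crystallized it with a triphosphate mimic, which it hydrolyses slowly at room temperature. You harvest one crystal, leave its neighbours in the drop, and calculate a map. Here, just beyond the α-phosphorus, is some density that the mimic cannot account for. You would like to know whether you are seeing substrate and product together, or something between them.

Your best reference is sitting in that drop. Give the neighbours time, and no fresh mimic, until omit maps show just monophosphate. Build it, then refine it together with substrate against your first dataset.

Why not simply soak in product? Attack flips the phosphate like an umbrella, and product made on site can remain in that position without ordered metal or leaving group. Added product may lie differently, leaving your peak looking like an intermediate. We know this from only one enzyme, so compare both preparations and see which fills the peak.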